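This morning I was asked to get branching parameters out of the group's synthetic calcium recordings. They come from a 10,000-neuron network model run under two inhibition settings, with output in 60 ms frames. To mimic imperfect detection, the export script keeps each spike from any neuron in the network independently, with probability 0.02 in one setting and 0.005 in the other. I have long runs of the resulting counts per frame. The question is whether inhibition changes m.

A hasty reading would dismiss any difference in m as a product of unequal sampling, and I would lose a valid comparison. That worry belongs to real imaging, where the same limited group of neurons is followed and its spikes are pooled into slow frames. There, multistep regression underestimates m, and I would need one common, sufficiently large neuron count.

This script, though, draws spikes independently from the whole network. There is no fixed subset, and slow frames alone don't cause that bias. Random loss is exactly what the estimator tolerates: it scales the regression slopes by a common factor and leaves their decay intact. The sparser runs will just be noisier.

I'll therefore keep all the exported spikes. Taking the counts as A(t), I'll regress A(t+k) on A(t) and fit r_k = b·m^k, letting b absorb the detection rate. Both settings get the same lag range, covering several autocorrelation times. After checking stationarity and seeing that time-shuffled counts give slopes near zero, I'll compare m directly.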